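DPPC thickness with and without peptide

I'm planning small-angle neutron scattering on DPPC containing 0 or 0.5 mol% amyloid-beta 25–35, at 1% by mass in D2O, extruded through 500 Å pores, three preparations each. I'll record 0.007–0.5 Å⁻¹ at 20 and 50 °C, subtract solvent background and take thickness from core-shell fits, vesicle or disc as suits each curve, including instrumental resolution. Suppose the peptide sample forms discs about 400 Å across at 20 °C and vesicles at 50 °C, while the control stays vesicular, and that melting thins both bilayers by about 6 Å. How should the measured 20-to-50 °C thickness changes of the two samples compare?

My first question is whether switching from a disc model to a vesicle model could add an apparent thickness change, since only the peptide sample makes that switch. Overall shape mainly controls the low-q scattering, around 0.01–0.03 Å⁻¹. Thickness controls the fall-off at higher q and the minimum at roughly 0.12–0.17 Å⁻¹. With discs 400 Å across and bilayers roughly 40–50 Å thick, those scales are well separated, and both models reduce to nearly the same flat-sheet scattering where thickness is determined. The measured range covers that region, contrast in D2O is strong, and resolution is included. Forcing the wrong shape could bias the fit, but each curve gets the appropriate one.

I also wonder about the disc rim, where lipids may pack differently. A rim 20 Å wide holds about a fifth of the area, so even if it averaged 5 Å thinner, the mean would shift by only about 1 Å. Hiding or doubling a 6 Å change would need an implausibly distorted edge. The peptide itself, at under 1% of the lipid mass, adds very little scattering.

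I therefore expect both samples to show about the same thinning, roughly 6 Å from 20 to 50 °C, agreeing to within an ångström or so. Both cross the DPPC melting transition near 41 °C, and with the same definition of thickness in both models, the disc-to-vesicle conversion should appear at low q without materially altering that comparison.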